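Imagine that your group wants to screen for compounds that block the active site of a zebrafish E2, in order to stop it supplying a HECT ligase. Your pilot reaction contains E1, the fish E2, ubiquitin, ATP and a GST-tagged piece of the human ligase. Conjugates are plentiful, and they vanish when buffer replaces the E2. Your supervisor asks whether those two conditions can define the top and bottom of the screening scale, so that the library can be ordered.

Before you spend that money, ask what a perfect hit would do. It would leave the E2 in the well with its chemistry switched off. Your buffer control takes away the whole protein. These conditions can differ, because truncated HUWE1 can make polyubiquitin with an E2 variant that cannot carry ubiquitin, yet stay quiet with no E2. The evidence is slim and the mechanism unknown, but if your fragment does this, you could miss the very inhibitors you want.

So build the equivalent of that perfect hit. Replace the catalytic cysteine with alanine, avoiding serine, which still accepts ubiquitin. Purify it as you did the wild type, and verify that it is folded.

Next, give 2.5 µM of each form 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer, for up to ten minutes at room temperature. Leave out ligase and partner proteins, which can drain the thioester. On a nonreducing gel, only the wild type should gain about 8.5 kDa, and reduction should reverse that shift. Now you know it loads.

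Then comes the comparison that matters most. Run both forms at equal concentrations with your ligase, beside reactions missing E1, E2, ligase or ATP, and blot reduced samples for ubiquitin. If you can, repeat with a compatible RING ligase, which depends on the E2's own chemistry. Should your enzyme be a Ubc13 type, run the ligase assays with and without its variant partner, and look for monoubiquitination and free chains before calling it inactive.

If the wild type loads and the smear needs its cysteine, go on with developing the screen. If the mutant also gives a smear, your E2 may be active, but this readout cannot tell you. Try shorter incubations, less protein or full-length ligase, or follow purified, charged E2 discharging onto the ligase without E1. Hold the order until that is settled.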